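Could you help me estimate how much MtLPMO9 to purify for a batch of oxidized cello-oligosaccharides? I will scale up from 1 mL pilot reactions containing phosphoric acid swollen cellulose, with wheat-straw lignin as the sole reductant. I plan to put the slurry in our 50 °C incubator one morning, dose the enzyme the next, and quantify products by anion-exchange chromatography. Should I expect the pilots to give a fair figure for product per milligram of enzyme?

Oxidized sugar yields from MtLPMO9 are lower when this lignin and cellulose spend a day together at 50 °C before dosing, even with nothing removed. Expect your pilots to risk understating productivity, leading you to purify more enzyme than necessary. Findings vary between labs, so run your schedule beside pilots given unsoaked lignin and enzyme simultaneously, in triplicate, with enzyme-free blanks and matching reaction times. Unless the advance slurry yields at least as much, size the purification from the simultaneous pilots and assemble the full batch that way.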